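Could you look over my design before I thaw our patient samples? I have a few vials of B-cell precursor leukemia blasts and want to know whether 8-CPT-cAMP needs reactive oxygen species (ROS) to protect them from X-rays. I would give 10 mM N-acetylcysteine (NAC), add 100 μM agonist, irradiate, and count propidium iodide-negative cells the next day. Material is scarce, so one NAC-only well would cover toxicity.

Don't spend those vials on NAC. Together with 8-CPT-cAMP, it drives primary blasts of this type into apoptosis without any radiation. That death would pass for lost protection, and a NAC-only well would give you no warning.

Try 100 μM ascorbate, which removes the extra killing in the REH line. Use a small aliquot for four unirradiated, pH-matched conditions: vehicle, agonist, ascorbate and both. Read propidium iodide at 24 hours and judge by the well containing both. Keep ascorbate if that well shows no extra death, and otherwise change scavenger.

Then run those four conditions with and without X-rays. Stain with CellROX Green two hours after exposure to establish whether the scavenger lowers ROS under your treatment.

For each condition, radiation-specific killing is 1 − (irradiated viability / matched unirradiated viability). Protection is the proportion by which the agonist reduces that value, worked out separately with and without scavenger. If ROS falls but protection holds, count that against ROS dependence. If both fall, use your next vial to confirm dependence with a second scavenger.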